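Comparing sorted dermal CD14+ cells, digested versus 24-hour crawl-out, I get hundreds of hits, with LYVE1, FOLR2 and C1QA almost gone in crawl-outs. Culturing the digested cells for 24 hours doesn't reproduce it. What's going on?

You're most likely comparing different cell populations. LYVE1, FOLR2 and C1QA mark macrophages, which digestion releases but which barely migrate. Even without autofluorescent cells, the CD14+ gate in a healthy dermis digest holds both CD1c-negative macrophages and CD1c+ DC-like cells. The crawl-outs are mainly the CD1c+ subset, so many hits will reflect composition. Your culture control fits this, since it retains the macrophages.

The CD1c split may not hold everywhere, especially in inflamed skin, so check it in yours. The quickest test is to digest the tissue left after crawl-out and stain it alongside the emigrants and a fresh digest for CD45, HLA-DR, CD14, FOLR2, LYVE1 and CD1c. Use counting beads and keep autofluorescent cells in the gate for this test, as many are macrophages.

- If FOLR2+ LYVE1+ CD1c-negative cells remain in the tissue in roughly their starting numbers and are scarce among emigrants, selective migration is the explanation.
- If they vanish and viability is poor, suspect death in the explant, and try thinner pieces or a shorter culture.
- If total CD14+ numbers hold across tissue and medium but the markers fall, consider downregulation driven by explant signals, which isolated culture wouldn't reproduce. Explant-conditioned medium on digested cells would test that.

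To study migration itself, sort non-autofluorescent CD14+ CD1c+ cells from both preparations, paired by donor, or match subsets by single-cell RNA-seq. Include dim positives against fluorescence-minus-one controls, as CD1c falls slightly in culture, and pilot the yield, since these cells are scarce. Treat FOS, JUN and heat-shock hits cautiously, since digestion induces them. Your current data are still useful as a comparison of what each method recovers, but for resident macrophages, stay with digestion.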